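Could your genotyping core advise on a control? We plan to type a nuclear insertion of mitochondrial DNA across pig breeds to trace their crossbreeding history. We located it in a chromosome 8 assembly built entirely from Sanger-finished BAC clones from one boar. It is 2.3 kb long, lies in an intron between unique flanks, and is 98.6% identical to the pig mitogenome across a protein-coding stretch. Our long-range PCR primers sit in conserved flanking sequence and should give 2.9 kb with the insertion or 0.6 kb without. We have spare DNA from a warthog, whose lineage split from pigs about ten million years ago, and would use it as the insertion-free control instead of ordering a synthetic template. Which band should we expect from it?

The warthog should lack the insertion if it arrived after the two lineages separated, so we need a rough age. Your best clue is the 1.4% difference between the insert and the pig mitogenome.

Once a mitochondrial fragment enters the nucleus, it changes slowly, while the mitochondrial original keeps evolving quickly. For mammalian protein-coding mitochondrial DNA, change along one lineage is on the order of half a percent to one percent per million years. A copy inserted ten million years ago should therefore differ from today's pig mitogenome by several percent at least, and plausibly ten. Yours looks more like one to three million years old.

Could that similarity mislead us? A highly conserved ribosomal segment can look deceptively young, but a long coding stretch contains many freely changing synonymous sites. An assembly can accidentally incorporate true mitochondrial reads, but finished BAC sequence running into unique flanks makes that unlikely. Using one boar leaves the frequency among breeds unknown, without undermining the age estimate.

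Ancestral polymorphism would require the insertion to predate the split, which its sequence argues against. Later transfer by hybridisation is improbable between lineages so long separated, largely on different continents. An independent insertion at the same spot is less likely still.

That leaves the PCR itself. Primers in unique nuclear flanks should not amplify the abundant mitochondrial DNA, and their conservation makes failure in warthog unlikely. Small intronic insertions or deletions could shift the product a little, but hardly enough to confuse 0.6 kb with 2.9 kb. A short target is also forgiving of stored DNA.

Expect the band at about 0.6 kb, and use the warthog DNA without ordering a synthetic template. I am very confident of this, although it remains a prediction until the gel is run. Sequence that first product once to confirm that the two flanks join without mitochondrial sequence between them, and it can then serve as your insertion-free control.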